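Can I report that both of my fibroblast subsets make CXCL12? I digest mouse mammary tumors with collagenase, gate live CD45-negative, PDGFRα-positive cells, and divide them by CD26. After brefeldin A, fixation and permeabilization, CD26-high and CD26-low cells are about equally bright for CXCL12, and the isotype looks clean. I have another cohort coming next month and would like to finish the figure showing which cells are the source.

The standard approach is to call anything above the isotype a producer, but staining after permeabilization detects protein on the cell as well as inside it. CXCL12 binds receptors and heparan sulfate. Brefeldin A does not remove bound ligand, and the isotype cannot reveal it because the staining is specific. Capture can supply over half of a subset's signal even after collagenase, so equal brightness may hide very unequal production.

Do this with your next cohort, giving priority to steps 2 and 5.

1. Keep brefeldin A present through digestion and incubation, for about four hours altogether.
2. Split every sample. For surface signal, stain intact, cold cells for CXCL12, then fix and permeabilize them. For total signal, stain after permeabilization. Match the antibody, concentration and cytometer settings, and give each aliquot its own background control.
3. Subtract background from each subset's median intensity. For each tumor, calculate internal signal as total minus surface, and surface fraction as surface divided by total.
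4. Check those estimates, which are approximate because fixation changes staining. Block surface epitopes with unlabeled antibody of the same clone, then stain internally.
5. Compare the subsets on internal signal, and sort both for Cxcl12 qPCR, because internal protein may have been endocytosed.
6. Examine other compartments, including tumor and endothelial cells, before naming a main source.

Call a subset a producer when internal protein and transcript agree. Mostly surface signal with little transcript suggests capture, though it neither rules out some production nor tells you the supplier.

Evidence for subset-specific capture is limited to one chemokine in one tumor model, and neither the arithmetic nor the blocking check is a validated correction, so measure the surface fraction in your own tumors. For now, report that both subsets stained positive in an assay that cannot separate synthesized from surface-bound CXCL12.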